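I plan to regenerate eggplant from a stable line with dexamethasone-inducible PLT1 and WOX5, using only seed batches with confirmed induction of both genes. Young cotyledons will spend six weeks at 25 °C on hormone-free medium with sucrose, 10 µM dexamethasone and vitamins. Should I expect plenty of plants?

Most people would worry about silenced transgenes, but your expression check covers that. I am more concerned that all the tissue gets one sustained dose, because extra input can divert a process from the outcome you want. Oilseed membranes, for instance, convert a modest supply of a precursor into membrane lipid, yet reportedly make mainly a breakdown product when given a large excess, for unknown reasons.

Your excess could be the inducer, making a good line seem unable to regenerate. In tomato, such medium gives masses of embryos that stop at the globular stage, whereas a local source gives fewer that can form plants. For eggplant this is only a suspicion.

To settle it, put half your cotyledons on inducer-free medium, each with a 10 µl alginate bead loaded with 10 µM dexamethasone on its upper surface. Include solvent-only beads, and compare cotyledonary embryos and rooted plants per explant.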